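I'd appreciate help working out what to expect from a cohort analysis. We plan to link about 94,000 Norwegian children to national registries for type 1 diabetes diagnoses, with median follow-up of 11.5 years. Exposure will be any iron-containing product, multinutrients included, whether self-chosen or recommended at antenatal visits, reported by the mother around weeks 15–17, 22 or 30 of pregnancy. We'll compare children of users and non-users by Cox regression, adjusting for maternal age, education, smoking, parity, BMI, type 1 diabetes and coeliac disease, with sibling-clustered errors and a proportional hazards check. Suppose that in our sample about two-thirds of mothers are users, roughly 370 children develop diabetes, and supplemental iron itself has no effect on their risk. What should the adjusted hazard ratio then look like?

The exposure begins with a mother's reason for taking iron. Some users will have anaemia or low stores, so an effect of those conditions on the child could be credited to the supplement. For that to matter, anaemia must be both much commoner among users and a substantial risk factor for childhood diabetes. As a rough illustration, if it affected 15% of users and 3% of non-users and raised risk by half, the resulting hazard ratio would be only 1.06. Reaching 1.3 would require it to more than triple risk, and no such effect is established. With two-thirds of mothers exposed and multinutrients included, much use will be routine, while maternal coeliac disease and type 1 diabetes, the clearest links to inherited risk, are already adjusted for.

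Use then becomes a questionnaire response. Some products will be forgotten or misclassified, but reporting precedes diagnosis, so these errors should be unrelated to the outcome. They could dilute a real effect but would not create one. Registry capture of a disease requiring insulin is likewise unlikely to depend on maternal supplement use.

Finally, precision comes from the number of cases. About 247 should arise among users and 123 among non-users, giving a standard error for the log hazard ratio of roughly 0.11. Adjustment and sibling clustering should increase that only slightly.

The adjusted hazard ratio should therefore be close to 1.0, with a 95% confidence interval of roughly 0.8 to 1.25 if centred there. An estimate of 0.9 or 1.1 would be ordinary sampling variation.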